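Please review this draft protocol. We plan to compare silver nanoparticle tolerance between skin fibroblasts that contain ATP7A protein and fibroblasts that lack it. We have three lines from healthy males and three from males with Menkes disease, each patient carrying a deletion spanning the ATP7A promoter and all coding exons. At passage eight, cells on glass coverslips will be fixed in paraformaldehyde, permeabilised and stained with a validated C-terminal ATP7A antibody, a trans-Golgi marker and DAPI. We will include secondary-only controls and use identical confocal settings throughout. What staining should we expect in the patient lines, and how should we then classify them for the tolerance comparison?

The expectation of a blank patient stain assumes that the deletion removes the only source of ATP7A, that the cultured cells carry it, and that the antibody reports only that protein. ATP7A is X-linked, so a male patient ordinarily has no second allele. Some Menkes variants leave residual protein through leaky splicing or translation reinitiation, but neither can operate when the promoter and all coding exons are absent. The C-terminal epitope cannot be made.

The strongest route to real ATP7A in a patient culture is mosaicism. A deletion arising after fertilisation could leave some normal fibroblasts, which might outgrow their copper-accumulating neighbours by passage eight. However, this requires both a rare event and a substantial growth advantage, whereas Menkes fibroblasts grow adequately in ordinary medium. Nothing stated suggests mosaicism, and the planned imaging would reveal it as a subset of cells with clear Golgi staining.

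A false signal could come from the related transporter ATP7B, which also resides in the trans-Golgi network. Its expression in skin fibroblasts is low, however, and the antibody is validated, making this unlikely. Secondary-only controls cover autofluorescence and nonspecific secondary binding. They do not cover faint background from the primary antibody, but diffuse haze in cells without the gene would not be evidence of residual protein. The trans-Golgi marker also confirms permeabilisation, so a blank cell cannot readily be blamed on poor antibody access.

Healthy lines should therefore show perinuclear ATP7A overlapping the trans-Golgi marker in ordinary medium. Patient lines should show only background in that channel, with Golgi and DAPI staining preserved. The risk of misclassification is very low, and the protocol can proceed as drafted, with the three patient lines classed as ATP7A-null and the three healthy lines as ATP7A-positive, using the donor line as the unit of replication.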